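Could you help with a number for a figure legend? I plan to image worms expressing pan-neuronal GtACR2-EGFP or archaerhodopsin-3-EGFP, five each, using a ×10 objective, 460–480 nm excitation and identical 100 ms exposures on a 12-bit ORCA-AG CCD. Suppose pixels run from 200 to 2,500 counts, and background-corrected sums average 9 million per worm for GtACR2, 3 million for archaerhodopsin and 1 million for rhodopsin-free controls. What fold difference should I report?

My first question is whether the counts are proportional to the light collected. A 12-bit camera tops out at 4,095, and your brightest pixels reach 2,500, about 60% of that. A scientific CCD is normally linear to within a few percent over this range. Distorting the ratio appreciably would require clipping or strong compression in the brighter worms, and these values give me no reason to suspect either. The exposures match, and background correction removes the camera offset.

Next I need to ask what the corrected sums still contain. Subtracting the image background leaves the worm's own autofluorescence, particularly from gut granules under blue excitation. Your controls put that at 1 million counts, a third of the archaerhodopsin total, so it is large enough to matter. Dividing 9 by 3 would understate the difference in EGFP signal. Provided the worms are of similar age and size, I can subtract the control from both, leaving 8 million for GtACR2 and 2 million for archaerhodopsin.

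Finally, I consider whether fluorescence stands in fairly for protein. The same tag and optics make it a reasonable relative measure. Folding or energy transfer to retinal could alter brightness somewhat between fusions, though I have no reason to expect anything approaching fourfold. Whole-worm sums also include protein that never reaches the membrane, so I would word the legend in terms of fluorescence.

I would report fourfold, from (9 − 1)/(3 − 1). The legend could read: "Whole-worm EGFP fluorescence was approximately fourfold higher in GtACR2-EGFP than in archaerhodopsin-3-EGFP animals after subtraction of image background and the mean autofluorescence of rhodopsin-free controls (n = 5 per transgenic line)."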